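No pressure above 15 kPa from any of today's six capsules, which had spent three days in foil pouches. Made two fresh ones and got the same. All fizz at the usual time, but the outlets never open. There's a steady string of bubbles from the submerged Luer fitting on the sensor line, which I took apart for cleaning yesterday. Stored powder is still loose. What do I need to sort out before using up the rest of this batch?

Fix the leaking Luer fitting first. It is very likely venting the gas before pressure can build. Fresh capsules failing too, normal fizzing and loose powder all argue against storage damage.

1. Take the fitting apart and look for a crack, residue on the taper or a seal left out after cleaning. Reseat it clean and dry, finger tight, or replace it. Skip PTFE tape, since a Luer seals on its taper.
2. Block the capsule end and use an air syringe to bring the line slightly above your usual opening pressure. Isolate it with a stopcock and submerge the joints, keeping the sensor dry. Look for no bubbles and a reading that settles and holds for the length of a normal run.
3. Check the reading against a second gauge if you have one, and clear any wash water from the line.
4. Run one fresh capsule. If it opens at the usual pressure, run two stored ones, and carry on with the batch if they match.

If the line holds but capsules still stall, watch for bubbles at the capsule connection and seam, and reseal where they appear. Suspect the pouches only if fresh capsules then work and stored ones don't.

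Keep the rest sealed meanwhile, and exclude today's eight runs from your storage results.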